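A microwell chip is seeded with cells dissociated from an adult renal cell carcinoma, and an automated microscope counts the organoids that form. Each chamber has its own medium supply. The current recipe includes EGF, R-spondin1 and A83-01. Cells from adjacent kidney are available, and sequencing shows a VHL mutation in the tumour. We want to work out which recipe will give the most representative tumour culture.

The microscope counts T + N, tumour plus normal organoids. Omitting a factor multiplies these by t and n, so the tumour share becomes tT/(tT + nN), assuming independent growth. That share rises only when t exceeds n. Neither total counts nor mutations establish this.

Therefore, withdraw each factor from tumour and normal chambers in parallel. Estimate t and n by dividing two-week counts by each sample's complete-medium count. Choose omissions with t near one and n lower.

Generally, this removes R-spondin1 and A83-01, which benefit normal kidney, and keeps EGF, which tumours need despite VHL loss. Check enrichment by following the mutant allele fraction.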